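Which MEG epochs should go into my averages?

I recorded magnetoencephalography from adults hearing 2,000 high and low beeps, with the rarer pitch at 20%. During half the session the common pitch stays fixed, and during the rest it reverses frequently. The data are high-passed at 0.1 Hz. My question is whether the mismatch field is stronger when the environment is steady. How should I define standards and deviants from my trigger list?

Ask for just two matching beeps beforehand. A change after two or more is a deviant, and the third beep of a run is a standard, in both halves.

Many scripts demand five repeats to guarantee a strong prediction. However, you are subtracting one mismatch from another, which gives a smaller signal with roughly double the error. Five repeats can produce a beautiful overall field and a falsely null context effect, especially with slow noise left by your filter.

For N independent beeps with probabilities p and q, a minimum run of k gives about N(pᵏq + qᵏp) deviants. You can expect roughly 160 per half with two, against 65 with five. Error scales with one over the square root of the count, so it falls by about a third. Confirm the counts from your triggers.

Declare two as primary beforehand, and check the result with preceding run lengths matched across halves. This advice rests on limited EEG evidence, so also run five and compare estimates and intervals in your MEG data.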